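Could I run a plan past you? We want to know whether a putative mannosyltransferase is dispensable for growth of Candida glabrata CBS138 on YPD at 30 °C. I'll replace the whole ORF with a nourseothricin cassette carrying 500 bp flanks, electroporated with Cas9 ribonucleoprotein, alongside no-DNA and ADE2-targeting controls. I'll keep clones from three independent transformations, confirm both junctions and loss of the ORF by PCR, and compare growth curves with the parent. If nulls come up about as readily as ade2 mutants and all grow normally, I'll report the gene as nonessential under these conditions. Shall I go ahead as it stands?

The main way to call an essential gene dispensable is to recover a correctly targeted clone that still has a working copy. CBS138 is haploid, but C. glabrata can duplicate chromosomal segments, and its active end joining can put cassettes in the wrong place. Your PCRs cover both possibilities, since the junctions establish where the cassette landed and a retained copy anywhere in the genome would still give the internal ORF product.

A suppressor could also keep a true null alive, which is conceivable for a cell wall defect. However, spontaneous suppressors should be present in something like one cell per hundred thousand or fewer, and even an extra chromosome would be confined to a small minority. If survival required either, nulls would be orders of magnitude scarcer than ade2 mutants. A severalfold difference between guides could not hide that gap, and normal growth across three independent transformations would make the explanation less plausible still.

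Could enzyme inherited from the parent sustain the cells for long enough to mislead you? A visible colony holds a million cells or more, which means at least twenty doublings. Even a perfectly stable protein starting at tens of thousands of copies would be down to well under one molecule per cell before you inoculated a growth curve. Previously mannosylated wall material would be diluted just as thoroughly.

Finally, mannosyltransferases often belong to families with overlapping activities, so a paralogue might cover for the deletion, and a defect might emerge only with heat or wall stress. That would matter if you were claiming the gene has no function. Your claim is only that this strain can grow without it on YPD at 30 °C, which holds whether or not another enzyme does the work.

Yes, go ahead as it stands. If the nulls arise readily and grow like the parent, I would be very confident in reporting the gene as nonessential under those conditions.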